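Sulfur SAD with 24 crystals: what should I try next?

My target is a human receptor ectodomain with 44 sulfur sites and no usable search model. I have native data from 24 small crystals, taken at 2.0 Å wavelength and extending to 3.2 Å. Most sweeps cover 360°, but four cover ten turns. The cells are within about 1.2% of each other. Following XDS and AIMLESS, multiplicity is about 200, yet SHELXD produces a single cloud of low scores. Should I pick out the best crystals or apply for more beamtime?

Do neither until you have remerged what you have. You are looking for differences of about 1%, and more observations will not necessarily remove scaling errors of similar size. Identical measurements can yield almost no correct sites after one merging program and most of them after another.

**Merge everything in phenix.scale_and_merge.** This is the step that matters most, because it combines local scaling with weights chosen to retain anomalous signal. Start from the unmerged XDS files, check that their indexing agrees, and leave Friedel mates separate. Change minimum_datafile_fraction from 0.30 to about 0.05, or lower if your smallest file has under 5% of the observations in your largest. Otherwise, you will lose the single-turn sweeps. Don't remove crystals just for having anomalous correlations at or slightly below zero, as that is normal here.

**Test subsets fairly.** Get cell clusters from BLEND, but skip its synthesis mode, which takes you back to AIMLESS. Merge them in Phenix, then compare them with the whole collection using phenix.anomalous_signal and SHELXC. Drop data only for real non-isomorphism or a clear improvement.

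**Assess the signal.** Hope for an overall half-set anomalous correlation of at least 0.6 or so, whereas 0.3 is doubtful. As loose goals, you want multiplicity of a few hundred, counting mates separately, and overall I/σ considerably above 100. If the new merge still looks weak, apply for beamtime and take many low-dose turns from good crystals.

**Search again.** Prepare the Phenix output in SHELXC and begin with the resolution at which d″/σ reaches 1.3–1.4, even if that is almost your full range. Give SHELXD as many as 10,000 tries. Look for points that break away upward on CCall versus CCweak, and verify them through density modification.

This advice rests on little evidence, none of it involving heavy radiation damage or XSCALE. Try an XSCALE merge too, and see which gives the better map.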